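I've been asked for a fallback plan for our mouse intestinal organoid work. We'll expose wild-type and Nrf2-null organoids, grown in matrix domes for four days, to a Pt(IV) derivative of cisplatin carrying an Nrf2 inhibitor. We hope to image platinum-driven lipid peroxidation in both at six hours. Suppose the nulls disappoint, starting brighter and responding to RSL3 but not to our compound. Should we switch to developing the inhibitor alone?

Switching would assume that the nulls had experienced active platinum and ignored it. Yet the tissue must process this compound first, and the missing gene helps set the conditions for processing. Wherever a mutation can block that first step, a negative result may leave every downstream action untested.

Here the step is reduction to Pt(II), which also frees the inhibitor. Nrf2 loss might slow it by limiting cystine supply. We could then abandon platinum when it was the effective half all along. A brighter baseline is compatible with slow reduction, and RSL3 tells me only that the probe can go higher. Cell-line findings point in different directions, so I can't assume this happens in organoids without looking.

The fallback, then, is to establish what the nulls actually receive before assigning any mechanism. I'll compare the compound with matched free cisplatin, free inhibitor and the two together in both genotypes. Cisplatin requires no reduction, so a response to it in the nulls would make me suspect uptake or activation. Glutathione will be context only, since protein cysteines may reduce our compound.

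I'll wash organoids free of matrix at six, twelve and 24 hours, measure total platinum, and assay intact prodrug and released inhibitor by LC-MS. Only if uptake and release match will I count the lost response in the inhibitor's favour.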